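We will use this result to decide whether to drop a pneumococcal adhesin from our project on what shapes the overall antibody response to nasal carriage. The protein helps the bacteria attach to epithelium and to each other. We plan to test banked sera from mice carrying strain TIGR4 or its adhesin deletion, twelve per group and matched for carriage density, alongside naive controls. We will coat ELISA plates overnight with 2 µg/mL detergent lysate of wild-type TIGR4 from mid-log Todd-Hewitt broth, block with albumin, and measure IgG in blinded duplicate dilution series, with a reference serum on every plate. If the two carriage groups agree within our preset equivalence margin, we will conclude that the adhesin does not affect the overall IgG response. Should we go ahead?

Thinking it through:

An ELISA sees only antibodies whose targets are on the plate, so agreement between these groups will mean as much as the coating allows.

Does it matter that the wild-type lysate contains the adhesin, which only one group encountered? One protein is a tiny part of a 2 µg/mL mixture, so it should contribute little, and any contribution would be a real difference. Could bacterial load or plate drift mislead me? Carriage density is matched and every plate has a reference serum, so I doubt it. Are twelve mice too few? Provided the confidence interval must fit inside the margin, noise would produce an inconclusive result instead of false equivalence.

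But are the bacteria on the plate like those the mice saw? The lysate comes from free-floating cells dividing rapidly in rich broth. In the nose, pneumococci live largely as attached aggregates and biofilms, with a substantially different protein profile. An adhesin that binds cells to epithelium and to each other helps establish that state. Deleting it could therefore change which antigens the mouse meets, even at equal bacterial numbers.

What would the plate show then? Both groups would make IgG against abundant proteins expressed in either state, and those antibodies would dominate the signal. Antibodies to proteins induced in aggregates, where I would most expect the groups to diverge, would find little to bind. The titres could agree closely while the responses differed. Naive controls would not reveal this, since they only establish that carriage raised some antibodies.

I would not make the decision on broth lysate alone. I cannot say whether the adhesin changes the response, but I am fairly confident this coating risks hiding its most plausible effect. Run the same banked sera in parallel against lysate from biofilm-grown TIGR4, coated at the same protein concentration, and drop the adhesin only if the groups are equivalent on both.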